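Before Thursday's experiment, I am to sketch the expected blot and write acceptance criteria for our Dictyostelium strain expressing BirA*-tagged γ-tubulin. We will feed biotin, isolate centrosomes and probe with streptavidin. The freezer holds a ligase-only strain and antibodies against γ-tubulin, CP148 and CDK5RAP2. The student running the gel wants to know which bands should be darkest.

Each band arises when activated biotin leaves the ligase and attaches to a protein within about 10 nm. Its darkness reflects the amount of protein nearby, multiplied by a proximity factor and by how readily that protein accepts the label. Distance alone would have me draw the fusion darkest and endogenous γ-tubulin next. But γ-tubulin is a poor acceptor in this organism, and that overturns the order.

I will draw CP148 and CDK5RAP2 dark, the fusion faint, and endogenous γ-tubulin blank or nearly so. The evidence is only qualitative, so I will give no ratios. I will also mark the carboxylases near 77 and 80 kDa, which could be mistaken for the fusion.

To check the sketch, we will slice one broad blot, probe the strips with streptavidin or each antibody, and realign them. The strain passes if the fusion reaches centrosomes and labels neighbors above the control. If nothing is labeled, we will check expression, enzyme activity and biotin. If just one expected partner is missing, we will make it the bait and read both directions together.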